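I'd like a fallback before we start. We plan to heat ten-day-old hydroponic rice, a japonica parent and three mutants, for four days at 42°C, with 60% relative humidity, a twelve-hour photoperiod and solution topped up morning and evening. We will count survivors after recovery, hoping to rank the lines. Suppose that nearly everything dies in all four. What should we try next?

An empty reservoir is the obvious suspect, but two top-ups a day should rule that out.

I would look instead at the long spell during which leaves face hot, unsaturated air. An evaporating surface can dry out even when connected to unlimited water, because the connection delivers only so much per hour. Heating the air increases the demand without guaranteeing faster delivery.

Your roots are that connection, and your air has a vapor pressure deficit of about 3.3 kPa, against 1.5 at 28°C and the same relative humidity. Wholesale death would probably owe a good deal to dried shoots, and you might discard mutants that cope well with temperature itself.

Try near-saturated air next. Although it suppresses evaporative cooling, it tends to leave more young rice alive after days of severe heat. Keep a 60% group alongside, and pilot both three and four days to find a duration that kills only some plants. Then run three independent experiments with about 50 seedlings per line at each humidity, scoring after ten days of recovery. A mutant's lead that shrinks in humid air points to water retention, while any lead that remains suggests additional protection.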